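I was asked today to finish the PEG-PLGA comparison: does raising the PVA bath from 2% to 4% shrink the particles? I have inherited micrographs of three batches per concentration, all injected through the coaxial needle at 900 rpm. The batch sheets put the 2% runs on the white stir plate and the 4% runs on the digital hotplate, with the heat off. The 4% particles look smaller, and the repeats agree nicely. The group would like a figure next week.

I should make each concentration on the other plate before crediting PVA with anything. At present, "4%" and "hotplate" label exactly the same batches, so no analysis can tell them apart. Switching models can move mean diameter by something like a third, which could exceed the effect of doubling the surfactant.

Could I argue my way out of the extra work? Size goes roughly as 1/rpm, and I doubt either plate is hundreds of rpm off. But that assumes speed captures everything about the agitation, which I don't know. The close repeats share their plate's bias, and a trend that fits theory could still come from hardware.

I'll therefore add three batches for each missing combination, using the original vessel, bar and needle. Then I'll fit log(mean diameter) = PVA + stirrer + interaction, with one row per batch. I want to see shrinkage on both plates, and I'll quote two effects if they differ.

Too little is known to borrow a correction factor. Any interim figure will say that concentration and stirrer both changed.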